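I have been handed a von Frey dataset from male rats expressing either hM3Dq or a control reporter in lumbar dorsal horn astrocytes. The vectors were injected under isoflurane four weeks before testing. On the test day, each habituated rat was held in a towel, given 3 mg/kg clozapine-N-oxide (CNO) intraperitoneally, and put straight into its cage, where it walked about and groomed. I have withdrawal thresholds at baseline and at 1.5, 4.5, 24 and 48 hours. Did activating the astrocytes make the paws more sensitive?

The natural first move is to compare changes from baseline between the two vector groups. Before I do, the mention of isoflurane deserves a look. Touch and movement during the first minutes of astrocyte Gq activation appear to decide whether nociceptive synapses strengthen or weaken. A rat kept anesthetized through that period can show no hypersensitivity later, even when fully awake for testing. In that case, a flat result would say little about what the astrocytes can do.

Here, though, the isoflurane was for surgery four weeks earlier. These rats were awake for CNO and moving immediately afterward, so the sensory input was present. The ordinary comparison is right.

I will subtract each rat's baseline from its later thresholds. At each time, I will then subtract the mean control change from the mean hM3Dq change and give a confidence interval, with the rat as the unit. Both groups received CNO, which accounts for effects of the drug itself. A negative difference means hypersensitivity, and I expect it to fade by about two days.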